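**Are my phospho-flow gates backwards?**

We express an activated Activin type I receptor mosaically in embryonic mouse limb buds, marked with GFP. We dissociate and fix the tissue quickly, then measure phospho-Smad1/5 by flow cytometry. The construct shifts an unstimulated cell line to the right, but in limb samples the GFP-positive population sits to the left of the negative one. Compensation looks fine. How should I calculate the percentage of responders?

Your gates may be correct, and the leftward shift may be the response. Counting cells above a threshold assumes that the construct only adds phosphorylation. Limb cells, unlike your resting line, have substantial BMP signaling to lose. An abundant Activin receptor can plausibly monopolize the type II receptors that both pathways use, while mostly phosphorylating its preferred Smad2/3.

Think of the shift as direct output minus lost endogenous signal. Report the signed difference in median fluorescence between GFP-positive and GFP-negative cells in each tube. Use GFP-only embryos to check that the labeled cells are not naturally dimmer. If possible, dissect regions with high and low BMP activity separately, since they reveal loss and gain respectively. BMP receptor knockdown gives you a reference for loss.

Then test the explanation by supplying more of a shared type II receptor. Compare control, construct, partner and construct plus partner. Titration predicts that the deficit will shrink or even reverse. Treat that as support only, because the mechanism is inferred from fly tissue and the partner could also boost your construct directly.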